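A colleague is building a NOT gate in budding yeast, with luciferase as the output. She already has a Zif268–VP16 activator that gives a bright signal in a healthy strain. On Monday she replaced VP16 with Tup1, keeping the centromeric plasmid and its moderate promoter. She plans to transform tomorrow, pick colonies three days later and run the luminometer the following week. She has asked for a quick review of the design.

Swapping the effector is the usual shortcut, but a healthy activator says little about whether yeast will tolerate the repressor. Zif268 recognises only nine bases, so Tup1 probably also lands at chance sites and silences essential genes. She may get no pickable colonies, even at moderate expression. She should build TetR, a linker with a nuclear localisation signal, and Tup1, then put four tet operators in the luciferase promoter. That fusion represses while allowing normal growth. The evidence is limited, so she can plate both versions and compare growth before booking the luminometer.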